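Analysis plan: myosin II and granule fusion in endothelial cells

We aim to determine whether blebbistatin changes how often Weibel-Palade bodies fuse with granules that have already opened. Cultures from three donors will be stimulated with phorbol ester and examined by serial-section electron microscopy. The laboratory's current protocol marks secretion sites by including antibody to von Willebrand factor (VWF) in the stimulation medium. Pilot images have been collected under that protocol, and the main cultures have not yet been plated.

**Design.** Each donor will supply four arms, crossing blebbistatin or vehicle with antibody present or absent during stimulation. External VWF will be labelled after fixation with antibody and 10 nm gold, without permeabilisation.

**Rationale.** A two-arm comparison would confound the drug's effect with its interaction with antibody. Actin disruption alone prolongs opening for minutes without raising cumulative fusion, whereas adding cargo-trapping antibody raises it sharply, probably by stalling clathrin-mediated retrieval. Blebbistatin may behave similarly by slowing release, but this needs testing.

**Outcome.** We will score the fraction of fused granules whose membranes clearly touch another granule, as a proxy for fusion.

**Contrasts.** The primary estimate is blebbistatin minus vehicle without antibody. The interaction is (blebbistatin minus vehicle with antibody) minus that estimate. Pilot images will not enter either contrast.

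**Interpretation.** An increase confined to the combined arm will be attributed to obstructed release, even if antibody alone looks normal. An antibody-independent increase will prompt tests of release and retrieval. Prolonged opening will not count as evidence of cumulative fusion.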